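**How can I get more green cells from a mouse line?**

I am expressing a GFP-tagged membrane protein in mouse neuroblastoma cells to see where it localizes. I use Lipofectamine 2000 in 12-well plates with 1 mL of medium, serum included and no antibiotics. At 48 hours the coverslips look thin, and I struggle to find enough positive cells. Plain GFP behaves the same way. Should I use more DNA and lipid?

More complexes could make it worse. Thin coverslips with either plasmid suggest that lipofection itself is killing cells, often through caspase-dependent apoptosis, and your medium won't necessarily stop that.

Try Q-VD-OPh, which inhibits caspases broadly. Put 2 µL of a 50 mM DMSO stock into your 1 mL of medium for a final 100 µM. Twenty minutes later, add your usual complexes. **Don't wash the inhibitor out.** It should stay until your 48-hour readout, so add it again if you change the medium. When this works, you get more survivors, and a larger share of them are green. Z-VAD-FMK is an alternative.

Support comes from just two human cancer lines, so test it on yours. Set up three wells with inhibitor, three with 0.2% DMSO, and some untransfected wells. Harvest the floaters along with the attached cells, add a viability dye, and multiply total cells by the live fraction and by the green fraction among live cells. Try 10 and 30 µM as well. Skip this approach if your protein's localization depends on caspases.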